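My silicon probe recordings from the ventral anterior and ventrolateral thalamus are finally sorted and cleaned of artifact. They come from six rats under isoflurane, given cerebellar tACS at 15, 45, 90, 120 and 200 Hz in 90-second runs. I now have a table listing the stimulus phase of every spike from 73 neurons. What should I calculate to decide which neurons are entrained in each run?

Thalamic spikes under cerebellar tACS often lock to two opposite points in the cycle, most of all at the frequencies that entrain best. Their phase vectors cancel, so a tightly locked neuron can have almost no ordinary phase-locking value or pairwise phase consistency.

At all five frequencies, take each neuron's N phases and calculate |mean(exp(iθ))|. Then multiply the phases by two, which merges opposite peaks, and calculate |mean(exp(2iθ))|. Call the neuron entrained if the bigger result tops 4.2/√N, a strict cutoff. Your 90 and 120 Hz runs will probably benefit most.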